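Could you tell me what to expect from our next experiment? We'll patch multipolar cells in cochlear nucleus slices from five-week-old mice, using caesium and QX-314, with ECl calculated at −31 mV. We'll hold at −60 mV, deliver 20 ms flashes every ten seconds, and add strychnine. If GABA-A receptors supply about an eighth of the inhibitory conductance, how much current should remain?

That prediction relies on one test condition serving two related things equally well. Relatives can have different operating ranges, and the worse-matched one then gives deceptively little signal. For instance, an acid treatment that frees a membrane lipid from several bacterial strains can barely work on another of the same species, possibly because its sugars differ.

Your relatives are two chloride channels, and their common treatment is −60 mV. An eighth of the current remains only if their driving forces match. Should glycine reverse near −50 mV and GABA near −65 mV, your inward response would give way to a tiny outward one, easily dismissed as nothing.

Such values are possible in these cells, where the components can reverse 10–15 mV apart and as far as about 30 mV negative to calculated ECl. There is no established explanation, and other labs' experience is mixed, so find out in your own recordings.

Run randomized 10 mV steps from −105 to +15 mV in each cell, four times over. Repeat in strychnine, then confirm block with gabazine. After correcting for junction potential and series resistance, subtract to get the glycine curve. Read the reversals from the zero crossings, and test your one-eighth estimate against the slopes at −60 mV.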